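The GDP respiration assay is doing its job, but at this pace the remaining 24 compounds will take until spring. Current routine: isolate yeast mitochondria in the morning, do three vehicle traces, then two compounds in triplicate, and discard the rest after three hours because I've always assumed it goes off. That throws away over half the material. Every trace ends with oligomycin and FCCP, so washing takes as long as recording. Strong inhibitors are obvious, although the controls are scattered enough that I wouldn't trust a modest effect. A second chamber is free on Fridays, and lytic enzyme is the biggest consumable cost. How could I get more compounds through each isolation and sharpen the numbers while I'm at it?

Test the three-hour cutoff first, because yeast mitochondria kept concentrated on ice often last six hours or more, potentially doubling your output without extra enzyme.

1. Check whether your first vehicle trace is consistently highest. Fresh preps can give one oversized GDP response, inflating control scatter and making inert compounds look inhibitory. If so, recheck earlier hits without it.
2. Record that first trace separately, and start compounds once two consecutive vehicles agree.
3. Run vehicle hourly on one prep, continuing while the settled GDP response and coupling hold.
4. Reserve oligomycin and FCCP for the last control and hit confirmation. They stick to chambers and may add scatter, so follow them with ethanol and water rinses.
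5. Subtract each trace's own baseline from its GDP rate, and spread vehicles throughout the day.
6. Screen eight compounds per prep in randomized duplicates if scatter allows, finishing in three isolations. Confirm hits and borderline effects on three independent preps.
7. Isolate on Fridays, giving each chamber its own controls.

If the mitochondria really do fade, halve the culture and enzyme.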